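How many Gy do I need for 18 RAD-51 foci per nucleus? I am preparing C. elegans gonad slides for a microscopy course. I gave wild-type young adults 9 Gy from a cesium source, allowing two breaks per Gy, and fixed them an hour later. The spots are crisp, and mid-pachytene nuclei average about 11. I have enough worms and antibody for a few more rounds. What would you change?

Raise the dose to about 19 Gy. Eleven foci is what you should expect from 9 Gy, so it is no sign of failed staining.

At this stage and time, each Gy adds around 0.7 foci, roughly a third of what you allowed. Fewer breaks may form than assumed, or some may be repaired quickly or without RAD-51. Plan from focus counts instead, using Gy ≈ (desired foci − 5) / 0.7 between about 10 and 30 Gy.

Not every lab gets the same response, so check before making the class set. Try 0, 10, 20, 30 and 45 Gy, with at least six gonads each across two biological replicates. Count in deconvolved stacks taken at 0.2 micrometer steps, omit apoptotic nuclei, and score merged tracks as their length divided by the mean width of one focus. Interpolate to 18 and repeat that dose independently.

Resist using a huge dose for more striking slides. From about 60 Gy, your students would no longer see the normal enrichment of foci in the outer thirds of chromosomes.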